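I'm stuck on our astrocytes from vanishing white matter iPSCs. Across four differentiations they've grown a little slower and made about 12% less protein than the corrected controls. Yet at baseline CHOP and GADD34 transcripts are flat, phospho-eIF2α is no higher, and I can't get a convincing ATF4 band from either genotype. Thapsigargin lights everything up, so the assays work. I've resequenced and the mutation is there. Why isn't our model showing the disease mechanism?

Your model may already be showing the mechanism. Vanishing white matter mutations reduce eIF2B activity downstream of eIF2α phosphorylation, so phospho-eIF2α needn't rise and can even fall. Slower growth and 12% less protein fit a weak, chronic stress response, which CHOP and GADD34 transcripts and ATF4 blots can all miss as cells adapt. Thapsigargin only shows that your assays detect a large response.

The quickest test is rescue. Give both genotypes 200 nM ISRIB or vehicle, measuring puromycin incorporation after a few hours and again, with growth, over a week. Narrowing the gap would implicate eIF2B, although some mutations respond poorly and translation can improve without growth following. Also check your existing RNA for TRIB3, CHAC1, ASNS and EIF4EBP1.

Those can be flat too, so measure ATF4 translation with a red uORF reporter by flow cytometry, normalised to GFP from a separate copy of the same promoter. Look across differentiations for a higher ratio in mutants, with ISRIB narrowing the gap. Check each colour, since falling GFP alone raises the ratio. Sensitivity in your astrocytes is uncertain, so try roughly 1 to 100 nM thapsigargin, sampling at 2, 6 and 24 hours. With your transcript assays, this challenge can also reveal a lower threshold or altered recovery.

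The next possibility is immature or serum-exposed astrocytes. If the challenge shows nothing, mature them for several more weeks without serum, then retest with and without IL-1α, TNF and C1q. Match the time since feeding, as spent medium can induce ATF4.

If none of these separates the genotypes, test independent clones or restore the wild-type subunit, since four differentiations of one pair can't exclude a clonal difference.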